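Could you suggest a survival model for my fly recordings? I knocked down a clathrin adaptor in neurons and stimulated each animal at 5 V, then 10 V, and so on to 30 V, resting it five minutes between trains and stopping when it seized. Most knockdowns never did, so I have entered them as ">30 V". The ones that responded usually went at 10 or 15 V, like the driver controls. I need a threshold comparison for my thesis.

Hold off on the model, because ">30 V" may be false. Trains that fail to trigger a seizure seem able to suppress later ones, even five minutes on, and your knockdown could be especially affected.

Randomize new knockdowns and controls to either your present series or just 20, 25 and 30 V. Compare the proportion seizing under each schedule. Resistance under both supports lower susceptibility, while resistance only from the 5 V start points to stimulation history. Support for this effect is limited, so let that comparison decide, and fit censored thresholds only if each genotype's proportions agree across schedules.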